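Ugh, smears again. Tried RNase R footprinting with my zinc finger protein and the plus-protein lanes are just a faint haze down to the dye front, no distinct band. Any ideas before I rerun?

I'd first suspect an RNase in your protein prep, especially if only the plus-protein lanes are hazy. Before repeating the footprint, run RNA alone, RNA with protein, RNA with RNase R, and all three together. Treat half of each with proteinase K and SDS, then extract and precipitate with glycogen.

- If protein alone degrades the RNA, the prep is contaminated. Add a heparin or size exclusion step. Murine RNase inhibitor is worth trying, but it only covers RNase A family enzymes.
- If the haze needs RNase R, the enzyme is probably pushing past your protein. Try tenfold and hundredfold less at 25 °C, sampling at 2, 5 and 15 minutes. Check binding by gel shift in the same buffer, and if it's weak, omit EDTA and add 10 to 20 µM zinc and 0.5 mM TCEP to keep the fingers folded. Keep about 0.1 to 0.5 mM magnesium for the enzyme.
- If cleanup sharpens the lane, bound protein or salt was spoiling migration, so make that step routine.

If the prep is clean and binds well but still gives no stop, switch to PNPase, which is often easier to block. Given a 3′ tail, it too may push past some proteins, so check yours by also testing whether an RNA ending 0 to 1 nt after the site survives intact. Partial RNase I or T1 digestion is better for a short-lived complex, since you only need to see a gap in the ladder.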